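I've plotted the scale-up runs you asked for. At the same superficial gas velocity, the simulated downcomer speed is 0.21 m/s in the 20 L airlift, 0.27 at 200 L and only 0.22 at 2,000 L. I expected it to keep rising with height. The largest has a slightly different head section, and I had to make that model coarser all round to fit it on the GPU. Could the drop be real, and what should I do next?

It could be real, but I'd suspect the coarser model first. In geometrically similar airlifts, circulation speed rises roughly with the square root of height, and your first two points suggest about 0.35 m/s at 2,000 L. Getting 0.22 would take around two and a half times the loop resistance, or 60% less driving force.

If coarsening included more bubbles per parcel, check that first. M-Star scales a parcel's force on the liquid by its bubble count raised to the third-law coupling exponent, usually 0.5 by default, so 50 bubbles push like seven. Circulation slows while kLa can still look normal. If your solver does this, rerun the parcel cases at 1. If that is unstable, try 0.9 with the smallest parcels that fit, though this still loses some force.

A coarse lattice can also slow the loop by narrowing the clearances or smearing gas into the downcomer. So can a real head that restricts the turn or releases gas poorly. If parcels don't explain it, I'd separate these in this order:

1. Check the existing output. Calculate speed as time-averaged liquid flow over downcomer area, and confirm that the area ratios and the basis for superficial velocity match across scales. Count cells across the downcomer and both clearances, treating fewer than about ten as suspect.

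2. Compare riser and downcomer holdup. If their difference shrinks at 2,000 L, gas carried down is probably cancelling the drive. If it holds up, look for an excessive pressure loss at the top or bottom turn.

3. Rerun the 200 L case with the same number of cells across the diameter as the largest, and the same bubble settings, including parcel size and exponent. This is the most useful single run, because a fall towards 0.17 m/s would mean coarsening can explain the whole shortfall. If it falls, restore the lattice and bubble settings separately to see which matters.

4. If it barely moves, run the 2,000 L case with the smaller vessels' head scaled up, keeping the resolution unchanged. Recovery towards 0.35 m/s points to the head, and a wider disengagement zone or more liquid above the draft tube would be the changes to try.

If resolution is responsible, or neither test is clear, rent a larger GPU and refine the 2,000 L case until speed changes by less than about 5%. Until then, mark that point as provisional on the plot and hold off redesigning the head.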